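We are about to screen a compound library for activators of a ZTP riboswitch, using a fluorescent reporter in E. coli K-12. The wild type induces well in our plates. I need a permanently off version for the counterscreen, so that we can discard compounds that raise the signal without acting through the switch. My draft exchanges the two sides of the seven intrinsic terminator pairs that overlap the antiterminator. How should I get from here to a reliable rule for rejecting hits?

Your rejection rule depends on the counterscreen construct terminating normally, so establish that first. Exchanging the sides of a pair, or flipping it, preserves complementarity and GC content and leaves the U-tract alone. Even so, as few as four flips at the loop end can make a terminator leak. Your draft could be stuck on. A compound that generally weakens termination might then barely change its signal, and you would accept that compound as specific.

1. Mark the seven terminator pairs whose 5′ bases also pair in the antiterminator.
2. Make cumulative mutants from the loop end of this stretch, adding one flip per construct. Make another set from the opposite end. Give the smallest ones priority, because the usable range may cover only two or three flips.
3. For each mutant and the wild type, clone a partner lacking the aptamer, including the antiterminator's upstream strand. These partners matter most, since they show how each terminator performs without competition. A U-tract mutant cannot tell you that.
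4. Read the full switches with and without your inducer, and put the partners on the same plates. Compute readthrough as (F − B)/(C − B). F is partner fluorescence, B is the background of reporter-free cells, and C is the signal from a matched reporter with no terminator.
5. Retain mutants whose readthrough is close to wild type, considering both replicate variation and the induction range.
6. Choose the smallest retained mutant that is dim in both conditions, and check that the other set supports the same conclusion. Set aside any that are bright despite a sound terminator, as they may misfold with upstream sequence.

The flip counts come from a single terminator, so let your partner constructs set the limit. If nothing qualifies, mutate the antiterminator's upstream strand where the aptamer allows.

Then run the counterscreen, rejecting hits that reproducibly brighten the validated construct beyond its vehicle-well variation.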